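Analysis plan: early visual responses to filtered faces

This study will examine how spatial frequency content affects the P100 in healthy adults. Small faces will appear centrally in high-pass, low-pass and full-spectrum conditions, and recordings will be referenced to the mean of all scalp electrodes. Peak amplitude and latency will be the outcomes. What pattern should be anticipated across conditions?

The high-pass condition may show a negative peak at O1, O2 and Oz during the P100 interval, in which case a conventional occipital maximum would not represent the component. Findings are mixed across laboratories, including on whether the high-pass P100 precedes or follows the others and whether it is reduced or enhanced. No ordering is therefore predicted, and tests will be two-sided.

PO7 and PO8 will be the measurement sites throughout. Before extraction, polarity will be verified in condition-specific plots of these and the three occipital channels, extending through the N170. A collapsed waveform will not substitute for these plots, because it can obscure a reversal. Occipital and lateral channels will not be pooled, because opposing voltages cancel.

A single window of 60 to 140 ms will be enlarged for all conditions if any peak lies at or beyond its limits. A condition without a positive lateral peak will be reported as having no measurable P100. Every clear positive peak preceding the N170 will be scored, whether early or late.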